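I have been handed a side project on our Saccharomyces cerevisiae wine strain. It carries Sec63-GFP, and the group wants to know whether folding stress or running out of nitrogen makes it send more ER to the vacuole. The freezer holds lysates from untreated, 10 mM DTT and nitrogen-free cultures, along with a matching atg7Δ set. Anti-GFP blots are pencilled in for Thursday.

What has to happen before I see a free GFP band? The reporter must reach the vacuole, and proteases must then cut it. DTT at this dose can block those proteases, so delivered Sec63-GFP could run at full length. I might put the treatments in the wrong order.

Could I count autophagosomes? That would suit a fusion-defective fission yeast mutant, but in my species DTT sends ER whorls straight into the vacuole. I shouldn't expect atg7Δ to stop that, either.

So I need fresh cultures and a microscope, since GFP glows whether cut or intact. I'll add a vacuole lumen marker and image all three conditions at 12 hours. After subtracting background, I'll divide each cell's vacuolar GFP by its total GFP, average by condition and subtract the untreated mean. That gives my ranking.

The ratio is unvalidated and sensitive to vacuolar pH, so I'll check a close result by electron microscopy. Thursday's blots get reported separately as processing. If DTT delivers more but cleaves less, I'll suspect impaired degradation.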